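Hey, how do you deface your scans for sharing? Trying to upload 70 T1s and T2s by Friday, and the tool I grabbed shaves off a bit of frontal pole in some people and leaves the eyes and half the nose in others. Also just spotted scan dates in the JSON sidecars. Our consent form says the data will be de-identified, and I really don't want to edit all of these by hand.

I'd use PyDeface on the T1s and apply each person's mask to their T2. It needs FSL, usually takes a few minutes per scan, and can get through 70 people overnight. Work on copies, and start with five that your current tool got wrong.

Cutting brain in some people and leaving face in others usually means the registration to the tool's template is failing. Check the orientation labels in FSLeyes, and reconvert with dcm2niix if they're wrong. Otherwise, run fslreorient2std, trim excess neck with robustfov, and then run pydeface. For the T2s, register the intact T1 to the T2 with FLIRT (6 degrees of freedom, mutual information), carry the defacing mask across with nearest neighbor interpolation, and multiply. Binarizing the defaced T1 gives a usable mask if you fill any holes.

PyDeface can leave some of the eyes. If your test cases still have recognizable features or clipped brain, switch to FreeSurfer's mideface, which uses a segmentation to steer clear of the brain.

To check the batch, make brain masks from the originals with SynthStrip and count the brain voxels that defacing removed, which should be zero. Then look at a 3D rendering of every T1 and T2, since leftover faces are easy to miss in slices.

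For the sidecars, use a short Python script that keeps only an approved list of acquisition parameters. That is safer than hunting for dates, because it also drops names, IDs, serial numbers, UIDs and free text. If you reconvert, dcm2niix -ba y omits dates and patient details. Check filenames, scans.tsv files and the NIfTI descrip field as well.

Read the repository's rules and your ethics approval today to confirm that they cover this kind of sharing. On Friday, upload from a fresh folder containing only checked files, and hold back any stubborn scans for a later version.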